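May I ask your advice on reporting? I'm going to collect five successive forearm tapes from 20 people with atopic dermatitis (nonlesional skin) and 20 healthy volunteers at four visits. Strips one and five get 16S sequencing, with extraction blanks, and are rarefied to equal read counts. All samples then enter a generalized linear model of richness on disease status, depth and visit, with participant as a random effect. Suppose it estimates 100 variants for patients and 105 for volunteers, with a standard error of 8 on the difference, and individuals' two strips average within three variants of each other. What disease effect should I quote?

The estimated difference is 100 minus 105, so five fewer variants in patients. With a standard error of 8, the 95% interval is roughly 16 either side of that.

I do wonder whether combining depths could dilute a difference confined to one layer. For that to happen, richness would have to change substantially between strips one and five, and differently in the two groups. But your strips average within three variants of each other. Even if the groups had opposite depth trends, the disease difference at either depth would move only about three variants from the combined estimate. That is well inside the uncertainty, so the combined figure is a fair summary. The participant random effect accounts for the repeated sampling.

I would quote five fewer variants in nonlesional atopic skin, about 5% lower richness, adjusted for depth and visit (95% CI roughly 21 fewer to 11 more, p about 0.5). Describe this as no detectable difference in richness, with the interval still allowing a reduction of up to about 20%.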